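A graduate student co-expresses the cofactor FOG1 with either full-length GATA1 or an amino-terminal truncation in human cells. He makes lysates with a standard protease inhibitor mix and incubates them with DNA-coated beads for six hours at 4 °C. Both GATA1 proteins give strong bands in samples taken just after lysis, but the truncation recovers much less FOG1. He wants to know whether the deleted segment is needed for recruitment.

Why might this result mislead him?

The truncation could have been selectively degraded after he sampled it. Cold and standard cocktails do not reliably stop proteasomes.

What should he change?

He should add 20 µg/mL MG-132 to every lysate and binding buffer, keeping the cocktail. Evidence is limited, so he should blot whole reactions before and after binding, with and without MG-132, to check survival.

What else affects recovery once both proteins survive?

DNA site configuration and partner abundance both matter. He should use a site that supports recruitment and divide bound FOG1 by each lysate's input.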